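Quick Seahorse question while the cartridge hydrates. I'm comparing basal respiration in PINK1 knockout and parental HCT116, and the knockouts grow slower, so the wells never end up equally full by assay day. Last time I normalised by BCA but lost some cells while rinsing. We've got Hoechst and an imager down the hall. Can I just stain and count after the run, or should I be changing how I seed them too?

Yes, stain and count after the run, and adjust seeding next time too. Counting corrects for cell number, but not for the effect of crowding on respiration. If tomorrow's plate is already seeded, go ahead with it.

1. Check the wells by brightfield beforehand, so you can recognise patchiness or later cell loss.
2. Add Hoechst 33342 to about 2 µg/mL final, through a spare port after the last measurement or gently by pipette. Leave it for 15 to 20 minutes at 37 °C and image without rinsing.
3. Image the whole well if possible, or identical fields including the centre and edge. Check segmentation in the densest wells, because HCT116 clumps get undercounted and inflate OCR per cell.
4. Report OCR per 1,000 cells, subtracting the rotenone/antimycin A rate if you're injecting them.

For future 96-well plates, try 10,000, 15,000 and 20,000 cells per well for each line, and choose densities that both reach about 70 to 80% confluence. Seed the day before so growth differences have little time to build up. The knockouts may need around 20% more as a first guess. Resting the plate at room temperature for an hour after seeding helps it settle evenly.

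If nuclei are too crowded to separate, remove the medium gently, freeze the plate without rinsing and use a CyQUANT DNA assay.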